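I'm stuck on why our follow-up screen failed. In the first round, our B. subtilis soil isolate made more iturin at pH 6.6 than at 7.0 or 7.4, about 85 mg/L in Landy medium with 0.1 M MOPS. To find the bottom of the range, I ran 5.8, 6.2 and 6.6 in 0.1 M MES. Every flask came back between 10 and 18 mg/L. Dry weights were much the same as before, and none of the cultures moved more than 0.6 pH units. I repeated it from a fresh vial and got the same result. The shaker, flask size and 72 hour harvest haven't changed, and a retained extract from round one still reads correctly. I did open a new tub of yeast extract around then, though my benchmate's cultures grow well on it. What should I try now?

I'd suspect the MES first. At 0.1 M it can cut B. subtilis lipopeptide production severalfold even with normal growth and steady pH. Your 6.6 condition fell too, so starting pH doesn't explain the loss.

Not every strain may respond this way, and two ingredients changed together, so cross MOPS and MES with the old and new yeast extract, all at pH 6.6, in triplicate. If the old tub is gone, borrow a different lot. Measure pH twice daily, since the two buffers allow different drift.

If low yield follows MES, repeat the range in 0.1 M MOPS alone. It buffers weakly at 6.2 and barely at 5.8, so expect more acidification, and use a pH-controlled fermenter if those values must be held. Test any alternative, such as Bis-Tris, against MOPS at 6.6 before adopting it.

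The yeast extract is the next suspect. Lots differ in amino acids and trace metals, which can alter iturin without affecting growth, so your benchmate's cultures don't clear it. If low yield follows the new tub, test a few lots and reserve a good one.

Meanwhile, if you normally assay supernatant, extract any leftover pellets or whole broth with methanol, since iturin can be lost with the solids in more acidic cultures. Your retained extract checks the HPLC but not the extraction.

Should all four combinations stay low, spike broth with iturin to check recovery and remake the Landy stocks, starting with the trace metals. Treat 5.8 and 6.2 as untested until the control is back near 85 mg/L.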